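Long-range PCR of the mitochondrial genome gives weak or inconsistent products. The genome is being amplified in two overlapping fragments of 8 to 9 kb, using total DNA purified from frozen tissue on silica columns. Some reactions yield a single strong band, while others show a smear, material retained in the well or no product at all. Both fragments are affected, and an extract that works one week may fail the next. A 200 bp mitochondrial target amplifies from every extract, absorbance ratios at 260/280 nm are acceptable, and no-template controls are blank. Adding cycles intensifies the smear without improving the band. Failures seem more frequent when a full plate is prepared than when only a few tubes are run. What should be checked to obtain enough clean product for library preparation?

Check reaction setup first. Failures on full plates suggest that reactions stand too long before cycling, allowing mispriming or primer degradation by the proofreading enzyme. Use a hot-start long-range polymerase, mix the master mix thoroughly, assemble on ice and cycle immediately. Check the seal too, since evaporation causes failures at the edges.

Next comes overamplification, which produces smears and material in the well. Try 1, 5 and 20 ng of DNA per 25 µl for 25 to 30 cycles. Keep denaturation brief and, for a Taq-based blend, extend at 68 °C for about nine minutes.

To separate these causes, run that dilution series with one good and one erratic extract, cycling one set immediately and another after 30 minutes on the bench. Include identical reactions in centre and edge wells. Failure after waiting implicates setup, edge failure implicates the seal or block, and rescue by dilution indicates excess template or inhibitors.

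If particular extracts still fail, check their size on a 0.7% gel, because a 200 bp product says little about intact 9 kb templates. Re-extract gently or use four to six shorter amplicons, and aliquot DNA and primers to limit repeated thawing.

A modest clean band is enough for most library kits. Bead-purify, quantify by fluorescence and pool the two fragments in equimolar amounts.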